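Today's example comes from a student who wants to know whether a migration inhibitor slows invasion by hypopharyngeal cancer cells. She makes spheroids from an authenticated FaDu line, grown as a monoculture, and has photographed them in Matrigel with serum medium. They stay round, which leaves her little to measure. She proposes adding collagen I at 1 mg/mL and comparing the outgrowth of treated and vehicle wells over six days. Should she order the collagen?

Yes, she should. Think about when collagen causes trouble in an assay like this. A densely seeded culture from a patient's tumour often brings its own fibroblasts. Collagen activates those cells, they pull on the fibres, and in about five days the gel can collapse. The structure then looks smaller, and you may credit the drug for it.

Now look at what she is plating. It is an established carcinoma line grown alone. There are no fibroblasts in her wells, so that reason for avoiding collagen does not apply. Fibrillar collagen is a standard substrate for invasion, and trying it is the sensible next step.

She should neutralise the collagen on ice, mix it with cold Matrigel, embed spheroids of similar size and let the gel set at 37°C. She can keep her usual medium. She then photographs each well at the start and daily, and compares the increase in area between inhibitor and vehicle. As in any invasion assay, she should also check viability, because dying cells do not travel far either.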